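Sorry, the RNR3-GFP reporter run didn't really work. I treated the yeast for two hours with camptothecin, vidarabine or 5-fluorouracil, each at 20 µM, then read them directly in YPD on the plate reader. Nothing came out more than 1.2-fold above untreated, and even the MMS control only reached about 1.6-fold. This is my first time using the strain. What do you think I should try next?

Try washing the cells and reading them in PBS. YPD fluoresces strongly in the GFP channel, and since MMS should induce RNR3 severalfold or more, your 1.6-fold suggests that background is hiding the response. I'd work through it in this order.

1. Fix the readout using MMS alone. Grow cells in synthetic complete, treat at OD600 around 0.2 with 0, 0.01 and 0.03% MMS, then wash and read in a black, clear-bottomed plate at about 485 nm excitation and 520 nm emission. Subtract buffer blanks, divide by OD, and subtract the equivalent value for an identically treated untagged strain. Untreated RNR3 is barely expressed, so look at absolute signal as well as fold change.

2. Allow more time. Two hours is early for GFP to accumulate and mature, so sample that same run at two, four and six hours. If washing rescues the two-hour signal, background was the main problem, whereas a late rise points to timing.

3. Revisit the drugs once MMS works. Camptothecin at 20 µM is reasonable, but it activates this checkpoint weakly in wild type and gets pumped out, so try up to 50 µM in medium buffered to about pH 7.2, or a pdr5 deletion. For 5-fluorouracil, try 0.1 to 1 mM, expecting a modest response because much of its toxicity involves RNA. Vidarabine may stay negative at any dose, as yeast barely phosphorylates it to its active form. If you need it, express the human kinases ADK and DCK and use defined medium lacking thiamine, adenine, uracil and leucine, repairing auxotrophies as needed. Keep DMSO matched throughout, at 1% or less.

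4. Check the strain if MMS remains weak. Test three fresh colonies with 100 to 200 mM hydroxyurea and look by microscopy or flow cytometry. Bright cells point to the reader settings or your MMS stock, while dark cells mean you should verify the reporter by PCR.

If the signal is real but too dim for your reader, switch to flow cytometry. RNR3 RT-qPCR is a good fallback that bypasses GFP altogether.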